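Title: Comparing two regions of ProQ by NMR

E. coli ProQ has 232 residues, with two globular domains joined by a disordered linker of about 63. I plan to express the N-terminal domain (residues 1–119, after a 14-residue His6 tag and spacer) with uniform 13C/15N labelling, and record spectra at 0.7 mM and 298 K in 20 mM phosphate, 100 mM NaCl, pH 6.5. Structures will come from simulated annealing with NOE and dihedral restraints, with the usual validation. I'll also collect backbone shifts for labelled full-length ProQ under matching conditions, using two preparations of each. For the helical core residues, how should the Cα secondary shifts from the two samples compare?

Your first chance of a difference comes at expression, when the domain gains a tag and loses the rest of ProQ. To change core Cα shifts appreciably, that would have to alter backbone angles or helix occupancy. Residues 1–119 cover the globular domain, and a 63-residue disordered linker makes it unlikely that its fold depends on the other domain. Transient contacts or the tag might perturb surface amides and terminal residues, but should barely affect core Cα shifts.

During purification, ProQ could carry RNA along, particularly as the full-length protein. That would mainly broaden or move peaks at the binding surface, and A260/A280 would reveal it. In the spectrometer, slower tumbling and overlapping linker signals may cost you some full-length assignments without moving the remaining peaks. Finally, you subtract the same random-coil values from both sets, so these cancel, provided referencing is consistent and your numbering allows for the tag.

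The core secondary shifts should therefore match closely. Expect positive values of roughly 2 to 4 ppm in both samples, with the same helix boundaries and differences typically within about 0.1 to 0.2 ppm. Larger differences should be confined to residues near the tag and the cut at 119.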